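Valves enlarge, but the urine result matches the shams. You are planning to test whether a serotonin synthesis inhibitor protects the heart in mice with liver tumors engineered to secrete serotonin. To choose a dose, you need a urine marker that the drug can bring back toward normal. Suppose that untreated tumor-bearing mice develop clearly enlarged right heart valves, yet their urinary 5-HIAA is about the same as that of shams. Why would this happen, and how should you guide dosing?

Most people would first rerun the 5-HIAA assay, but the reading may be correct. In such mice, 5-HIAA can stay near baseline while urinary serotonin climbs and the valves enlarge. The explanation is unsettled. Serotonin might be cleared through pathways that bypass 5-HIAA, or the tumor's contribution might be lost against the gut's. Without an excess over shams, 5-HIAA gives you no elevation to titrate away.

Other labs' results are mixed, so establish your marker before testing doses. Take 24-hour urine from about seven untreated tumor-bearing mice and seven concurrent shams. Quantify serotonin, 5-HIAA and creatinine, validate the serotonin measurement with spiked samples, and compare log(serotonin/creatinine) between groups. If feasible, include unmodified tumors of equal burden. Should they also raise serotonin, regard the signal as nonspecific and confirm the peak by LC-MS/MS.

If neither marker rises, postpone dosing and examine serotonin in culture supernatant and right ventricular blood. If only serotonin separates the groups, use it as the main urine readout for dose finding, report 5-HIAA too, and judge protection by valve imaging.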